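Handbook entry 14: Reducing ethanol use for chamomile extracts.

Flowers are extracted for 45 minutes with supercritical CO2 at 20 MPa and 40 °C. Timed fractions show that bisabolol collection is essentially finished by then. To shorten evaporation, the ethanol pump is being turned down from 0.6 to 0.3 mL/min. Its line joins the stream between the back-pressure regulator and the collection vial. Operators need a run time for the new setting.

1. Note where the ethanol enters. Cutting ethanol that crosses the plant bed can lower the yield plateau or merely delay it. Findings vary, so such a change requires its own measured curve and plateau before extra time is credited. Ours enters downstream, so the flowers meet the same fluid as before.
2. Keep the 45-minute run, because the existing extraction curve still applies.
3. After the first run, rinse the outlet line and assay both rinse and extract. This checks that the smaller ethanol flow still carries the product into the vial.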